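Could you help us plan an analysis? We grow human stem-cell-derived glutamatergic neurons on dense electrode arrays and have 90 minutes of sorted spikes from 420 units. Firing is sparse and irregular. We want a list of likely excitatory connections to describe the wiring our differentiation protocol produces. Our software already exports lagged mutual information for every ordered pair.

Split your high scores by the sign of the lagged correlation, and keep only the positive pairs. Mutual information is also high when one cell's spike predicts another's silence. Even in a glutamatergic culture, these mostly unconnected pairs can force your threshold above many real synapses. Switching to transfer entropy will not remove them.

1. Settle the timing. Simulate networks with known wiring and firing like yours, and compare bin widths and lags. With 40–80 ms bins, count target spikes in the same or next bin. If timing is precise and delays vary, scan lags at roughly 1 ms and read the sign at each pair's cross-correlation peak, since a wrong lag can make a synapse negative. Combining that scan with these corrections is untested, so simulate it too.
2. Binarize the trains. Count the four combinations of source state and lagged target state, and multiply each score by the sign of n11·n00 − n10·n01, where 1 means firing.
3. Plot unsigned score against correlation, report the tail's negative fraction, and discard negative pairs. When they are common, expect your largest gain here, possibly severalfold. When they are rare, expect little.
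4. Raise the remaining scores to the power that minimizes their skewness.
5. Calculate background as the source's mean outgoing score times the target's mean incoming score, leaving out the pair itself. Regress scores on background and keep the residuals.
6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of the source's outgoing and the target's incoming residuals. This usually adds less.
7. In your simulations, count connections inferred at a fixed precision, such as 80%, after every step, and choose your threshold accordingly.

Support for this procedure comes from a narrow class of model networks, so call the survivors candidates. Inhibitory and unused synapses will be missing.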